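It is tempting to call an organic acid lethal when bacteria fail to grow in it. In mildly acidic broth, however, strong phosphate buffer can greatly magnify the acid's effect, possibly by raising the ionic strength.

Similarly, a reduced form of vitamin B12 held by the protein CarH decays faster in Tris than in phosphate, possibly through direct reaction, so its lifetime is underestimated. Both measurements partly describe the buffer.

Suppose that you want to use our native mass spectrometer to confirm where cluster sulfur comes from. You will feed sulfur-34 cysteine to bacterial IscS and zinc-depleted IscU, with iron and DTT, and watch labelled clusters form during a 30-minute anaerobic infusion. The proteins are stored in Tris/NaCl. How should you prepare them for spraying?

Whatever you spray from will also host the reaction, and a component in such excess can disturb chemistry through even weak contacts. The customary ammonium acetate is our equivalent of that phosphate or Tris. It inhibits assembly, by an unproven mechanism, and could leave you too little cluster to measure.

Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0. Use 10 µM IscU and 0.2 µM IscS, since extra enzyme builds up confusing sulfur adducts. Formate inhibits partly too, so first compare assembly at 456 nm against 50 mM Tris, 150 mM NaCl, pH 8.0, using unlabelled cysteine. Once the formate trace shows assembly within your window, infuse the labelled reaction and look for a 4 Da shift.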